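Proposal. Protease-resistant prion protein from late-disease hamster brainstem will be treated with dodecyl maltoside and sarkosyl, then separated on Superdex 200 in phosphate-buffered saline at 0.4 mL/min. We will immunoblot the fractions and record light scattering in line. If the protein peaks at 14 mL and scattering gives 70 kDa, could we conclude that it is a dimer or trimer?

Review. Both measurements are exposed to one additive, present in the sample but missing from the eluent. When an additive can govern both where material emerges and what the detector sees, agreement proves little.

Your micelles weigh about 70 kDa. They probably release adsorbed prions as they pass, and can outnumber them ten thousandfold, dominating the scattering. You could thus report trimers for particles of hundreds of kilodaltons to megadaltons, the usual range late in disease, though not necessarily earlier.

Experience differs among laboratories, so please test for this. Inject detergent alone at the sample's concentration, and if it reproduces the scattering peak, don't assign that mass to protein. Repeat with both detergents in the eluent, where a shift to about 9–13 mL would suggest adsorption. Then size the load and peak on velocity gradients against standards. Until then, write "size undetermined, probably large multimers".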